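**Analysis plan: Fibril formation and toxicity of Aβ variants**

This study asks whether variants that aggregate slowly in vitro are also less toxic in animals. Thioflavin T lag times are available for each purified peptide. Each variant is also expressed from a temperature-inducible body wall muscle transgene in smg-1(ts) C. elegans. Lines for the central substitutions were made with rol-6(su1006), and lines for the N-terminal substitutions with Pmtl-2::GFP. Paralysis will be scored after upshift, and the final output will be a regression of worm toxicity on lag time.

**Outcome.** The response variable will be ΔT50 = T50(variant) − T50(reference), where T50 is the time to 50% paralysis. Each reference will express wild-type Aβ, share the variant's marker and smg-1 background, and be assayed in the same run.

**Rationale.** Raw T50 is unsuitable because Roller strains paralyze later than GFP strains bearing the same construct. Here the marker coincides with the region mutated, so that delay could create or conceal a relationship with aggregation. A single shared reference would leave this bias intact.

**Data requirements.** Scoring windows will be piloted for each marker. Each genotype will contribute three populations, totaling over 100 animals, in at least three runs. Runs without the matching reference will be excluded.

**Model.** Mean ΔT50 will be regressed on lag time, with one point per variant. Lines with low total Aβ on immunoblots will be flagged.

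**Checks.** Evidence for the Roller delay comes from one laboratory, so we will report the gap between our two references without applying it as a correction. Where feasible, influential variants will be retested in a pair carrying the other marker.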